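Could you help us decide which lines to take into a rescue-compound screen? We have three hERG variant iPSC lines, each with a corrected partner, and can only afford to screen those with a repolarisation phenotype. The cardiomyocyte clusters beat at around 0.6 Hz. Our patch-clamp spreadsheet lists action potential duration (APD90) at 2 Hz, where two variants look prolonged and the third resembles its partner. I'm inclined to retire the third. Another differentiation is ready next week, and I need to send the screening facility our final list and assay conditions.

Keep the third line until you have compared it with its partner during spontaneous beating. A variant that accelerates hERG deactivation can let voltage drift further upward before each natural beat, probably altering other channels and hence APD. Your stimulus arrives well ahead of that drift. In addition, the longest-APD clusters may never have followed 2 Hz and so never reached your spreadsheet.

Commit now to two endpoints, spontaneous and paced APD90, with correction for both tests. Next week, run every pair this way.

1. Begin with the stimulator and holding current off, and save 1–2 minutes of regular beating.
2. Apply 1 Hz for roughly a minute, until APD is steady, using 3 ms pipette pulses at 1.2–1.3 times threshold. Should intrinsic beats interfere, choose the lowest rate that entrains both partners.
3. Go slower as far as their rhythm permits, to a minimum of 0.2 Hz. Finish with 2, 3 and 4 Hz, tabulating the fraction captured throughout.
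4. From at least ten successive stable beats in every condition, obtain mean APD20, APD50, APD90, amplitude, cycle length and peak upstroke velocity.
5. Extract maximum diastolic potential and, separately, the take-off voltage immediately before each upstroke or pulse.

Prolongation confined to spontaneous beats needs a rate check. It is unlikely to reflect rate if the variant beats as quickly as its partner or quicker. Otherwise, compare clusters whose cycle lengths overlap. Correction formulas can overshoot, so validate yours against the paced recordings.

A diastolic origin is suggested by longer APD20, a slower upstroke and a depolarised take-off that normalises with pacing. Seek support from hERG deactivation kinetics, since current density alone can look normal, and from monolayer field potentials at 0.8 Hz. These checks matter because evidence for masking is narrow and its usual size is unknown.

Screen each line that shows a reproducible difference, under conditions that reveal it. Otherwise, you could not recognise a rescue.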